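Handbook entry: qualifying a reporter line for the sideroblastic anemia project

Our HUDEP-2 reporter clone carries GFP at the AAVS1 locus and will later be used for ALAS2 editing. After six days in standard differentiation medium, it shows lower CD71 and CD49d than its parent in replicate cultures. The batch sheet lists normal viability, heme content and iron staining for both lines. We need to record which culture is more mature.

Heme and iron are normal here, and ALAS2 is still intact. These markers can fall misleadingly in heme-deficient, iron-loaded erythroblasts, but this clone is neither, so ordinary flow staging applies.

1. Gate live single cells and compensate for GFP, because debris and spillover distort intensities.
2. Apply identical CD71/CD49d gates to both lines, so that their stage proportions are comparable.
3. Record the reporter culture as more mature on day six, because both markers decline during normal terminal differentiation. No additional staging experiment is needed.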